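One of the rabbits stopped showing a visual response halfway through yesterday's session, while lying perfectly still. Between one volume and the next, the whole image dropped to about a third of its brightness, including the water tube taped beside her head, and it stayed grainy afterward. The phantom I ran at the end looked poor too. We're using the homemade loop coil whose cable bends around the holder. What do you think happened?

Most likely a connection in your loop coil broke, probably where the cable bends or is soldered to the loop. The water tube and phantom suffered too, so this is hardware, and the rabbit's response was probably just buried in noise.

Put the loaded coil on a network analyzer or the scanner's tuning display and gently flex the cable along its length. A resonance dip that jumps or vanishes locates a broken conductor, shield or connector. Reseat the connectors, then replace the cable if it still jumps, keeping the same type and length because length can affect matching and preamplifier decoupling.

If the dip is stable but shifted or shallow, suspect a cracked capacitor or solder joint. Tap each with a plastic tool, then resolder or replace the culprit. Check the detuning diode and any fuse too. If the coil tests normally, scan the phantom with a known good coil through the same receive path. Poor signal there points to the preamplifier or receiver, and a service call.

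Keep this coil off animals until it's repaired, since bad contacts or failed detuning can cause burns, and check the skin where it sat. Reroute the cable in a gentle curve with strain relief, retune, and confirm that phantom SNR is back to normal with everything mounted in the holder. Yesterday's volumes before the drop should be usable, but discard the rest.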